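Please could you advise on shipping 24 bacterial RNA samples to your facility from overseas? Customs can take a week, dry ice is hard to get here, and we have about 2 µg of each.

Your best option is to dry the RNA in stabilisation tubes, such as GenTegra-RNA, and ship at room temperature. These tolerate weeks in transit, and 2 µg is ample for most bacterial RNA-seq. Before sending, get the receiving facility's confirmation of the format, minimum input and import paperwork.

- Treat with DNase, clean up, and record the concentration and integrity, ideally a RIN of at least 7.
- Send about 1 µg per sample if the minimum allows, keeping the rest at −80 °C as insurance.
- Dry completely following the manufacturer's instructions, usually in a vacuum concentrator without heat.
- Seal the labelled tubes in a foil bag with desiccant inside a rigid box, since moisture is the main risk.
- Enclose and email a sample sheet giving the organism, amounts and original volumes.
- Use a tracked courier early in the week, declaring "purified, non-infectious bacterial RNA for research only".

If you can't get these tubes, add 0.1 volume of 3 M sodium acetate at pH 5.2, 20 µg RNase-free glycogen and three volumes of ethanol. Precipitated RNA generally travels well, but ask the courier about flammable-liquid rules. Use dry ice only with a courier that replenishes it during customs holds.

Include a spare sample of known quality so recovery can be checked before yours are opened.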